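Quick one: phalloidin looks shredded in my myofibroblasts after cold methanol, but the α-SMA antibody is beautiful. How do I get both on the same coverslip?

Switch to formaldehyde. Methanol disrupts the F-actin structure that phalloidin needs, while the α-SMA epitope survives.

Fix in prewarmed, methanol-free 4% formaldehyde in PBS for 10 to 15 minutes, permeabilise in 0.1% Triton X-100 for 5 minutes, and block in 3% BSA for 30 minutes. Apply the α-SMA antibody as usual, then add phalloidin with the secondary for 45 to 60 minutes. The common 1A4 clone generally works well this way.

If α-SMA looks weaker, try 0.3% Triton and an overnight primary at 4°C. Should your antibody really need methanol, keep that fixation and replace phalloidin with a methanol-compatible β-actin or pan-actin antibody from another host species.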